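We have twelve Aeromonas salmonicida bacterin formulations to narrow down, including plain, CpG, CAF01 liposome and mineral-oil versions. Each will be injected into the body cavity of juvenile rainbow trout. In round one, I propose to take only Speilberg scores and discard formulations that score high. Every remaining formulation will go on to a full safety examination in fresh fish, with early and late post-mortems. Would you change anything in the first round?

Use the Speilberg score alone for round one, as you propose. It is good at detecting prominent adhesions, including those that follow mineral oil or oil-free CAF01, and a high score is a sound reason to drop a candidate.

I would ask for more if low scores were going to earn a formulation a clean bill of health. Because the scale concentrates on adhesions, trout can score low while reacting in other ways. Near the three-week mark, plain bacterin commonly gives isolated pigment spots, and bacterin with CpG distends most fish with fluid. That is why pigment and fluid need their own records, early and late, in your full safety examination.

In your screen, though, a low score earns only further testing. Any formulation with an overlooked reaction still faces that examination, and finding extra lesions could never rescue one already rejected for adhesions.

Score each group on the usual 0–6 scale, apply your rejection rule consistently, and send all the remaining formulations through to round two.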